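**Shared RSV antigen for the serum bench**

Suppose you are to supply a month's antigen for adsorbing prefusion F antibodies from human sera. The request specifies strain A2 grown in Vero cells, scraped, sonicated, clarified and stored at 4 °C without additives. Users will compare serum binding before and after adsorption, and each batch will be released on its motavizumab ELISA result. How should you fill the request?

Sonication followed by untreated refrigeration is the combination to catch. This stock may begin with little prefusion F and will have almost none after three days, so it would leave the target antibodies in the serum.

1. **Harvest 60–63 hours after infecting at a multiplicity of 0.1–0.5.** Scrape and clarify cold without sonication, to give the best chance of a good starting stock.
2. **Fix the same day with about 0.05% formaldehyde for 24 hours at 25 °C.** This slows the loss. Avoid the classic treatment of 1:4000 at 37 °C for 72 hours, which retains little prefusion F.
3. **Label the percentage as formaldehyde.** Formalin percentages describe a different dose.
4. **Dialyze into 550 mM sodium chloride and freeze aliquots at −80 °C.** These are workable storage conditions. Confirm inactivation before distribution.
5. **Titrate with both AM22 and motavizumab against a stabilized prefusion standard.** Motavizumab alone conceals selective loss. Even careful harvests can come out low, so divide the AM22-derived concentration by the motavizumab-derived one, and release batches with a high ratio and strong total F binding.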